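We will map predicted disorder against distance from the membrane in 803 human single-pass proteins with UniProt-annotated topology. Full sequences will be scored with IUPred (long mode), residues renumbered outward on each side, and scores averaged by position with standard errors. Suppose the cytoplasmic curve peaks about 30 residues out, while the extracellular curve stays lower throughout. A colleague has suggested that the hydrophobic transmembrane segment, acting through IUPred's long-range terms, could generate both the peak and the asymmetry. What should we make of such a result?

IUPred's long mode estimates each residue's interaction energy from the composition of up to 100 residues on either side, then smooths over about 21 positions. A residue 30 places from the membrane therefore does have the transmembrane helix in its window, so the suggestion deserves weighing by direction and shape.

The helix supplies roughly a tenth of a full window, and its hydrophobic residues push predictions towards order. The algorithm knows nothing of topology, so this push applies to both sides. Where a short cytoplasmic tail truncates the window, the helix counts for more, which would lower the cytoplasmic curve and work against the observed asymmetry.

Smoothing will depress about the first ten positions on each side, so we will not interpret that initial rise closely. Beyond this, the helix's contribution is fairly flat until it leaves the window, roughly 80 to 100 residues out, when scores should recover. Nothing in that behaviour produces a maximum near 30 followed by a decline, on one side only.

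We will therefore read the result as a real difference between the flanking sequences. Cytoplasmic regions are, on average, more disorder-prone than extracellular ones, with predicted disorder greatest around 30 residues from the membrane. This fits flexible cytoplasmic segments carrying signalling and binding motifs, opposite largely folded ectodomains, and the analysis can proceed as planned.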